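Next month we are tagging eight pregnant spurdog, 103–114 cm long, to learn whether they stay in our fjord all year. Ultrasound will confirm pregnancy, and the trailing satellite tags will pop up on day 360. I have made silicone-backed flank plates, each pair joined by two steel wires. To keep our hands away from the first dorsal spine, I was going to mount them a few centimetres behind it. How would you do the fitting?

Set the front holes directly over the spine's base, so that the first wire goes through its cartilage. Your intended site offers only thin muscle, from which wires can slowly escape, ending tracks around the sixth or seventh month.

Find the right depth by dissecting a dead female of that length. On deck, take the front needle across through the firm cartilage, sparing the hard spine and the vertebrae below. Add a parallel wire through muscle at the rear holes, then secure both plates. This rests on limited experience, so examine early-surfacing tags for attached plates, which suggest pull-through.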